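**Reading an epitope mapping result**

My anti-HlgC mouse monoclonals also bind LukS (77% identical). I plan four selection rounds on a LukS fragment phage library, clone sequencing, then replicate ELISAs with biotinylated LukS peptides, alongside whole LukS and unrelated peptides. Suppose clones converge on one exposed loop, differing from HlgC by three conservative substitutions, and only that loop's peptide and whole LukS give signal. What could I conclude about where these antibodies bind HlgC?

The mapping is done on LukS, so the first question is whether its location transfers to HlgC. A monoclonal antibody has one binding specificity, and proteins that are 77% identical will share a fold and corresponding surface loops. For the inference to fail, the antibody would have to recognise this loop in LukS but an unrelated site in HlgC, despite a nearly identical loop being present there. That is very unlikely. The three conservative substitutions could alter affinity, but the cross-reaction already indicates that they are tolerated.

A second concern is that four selection rounds can enrich fast-growing or sticky phage, and that fragment libraries favour short, continuous epitopes. The peptide ELISA answers the first point independently, because the same loop binds without phage while other peptides do not. The preference for continuous epitopes limits only the completeness of the map. Neighbouring residues in the folded protein might add contacts, but a loop that binds on its own supplies a substantial part of the interaction.

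The reasonable conclusion is that these antibodies bind the homologous exposed loop of HlgC, recognising a largely continuous epitope shared with LukS, which explains their cross-reactivity. This applies to each antibody showing the pattern. It does not establish identical contact residues, equal affinity for both proteins or neutralisation. Competition of HlgC binding by the corresponding HlgC peptide, or mutation of that loop, would turn a strong inference into a direct demonstration.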